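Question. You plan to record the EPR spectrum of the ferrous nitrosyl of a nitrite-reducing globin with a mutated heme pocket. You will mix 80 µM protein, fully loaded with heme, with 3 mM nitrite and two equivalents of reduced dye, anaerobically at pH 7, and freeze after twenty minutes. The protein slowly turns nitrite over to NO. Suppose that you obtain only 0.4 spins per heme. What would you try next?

Model answer. Missing cofactor is the obvious suspect, but the protein is fully loaded. More telling is that the desired complex can shed its ligand, while the means of rebuilding it are rationed. Any such complex stays abundant only while replacement keeps up with loss, and dwindles as the supply is spent.

Here each departing NO costs electrons to replace, and there are only two equivalents of dye. The count may therefore understate what the globin can bind. This happens in variants of cytochrome c nitrite reductase, but in a globin it is a suspicion to test.

I would add a large excess of an NO donor after reduction, so that free NO drives dissociation backward. As a starting point, I would reduce for 30 minutes, then add 30 equivalents of diethylamine NONOate from an anaerobic alkaline stock, and cap the vessel. Since a mutant may need over an hour, I would rehearse with 10 µM protein in a cuvette and take the plateau of the heme spectrum as my freezing time. If leakage is responsible, the EPR signal should exceed that of a matched sample frozen before the donor, with much the same shape.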